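When does a negative result only mean "not yet"? Frog oocytes injected with mRNA for the channel polycystin-2 give no detectable current after the customary three days. Current appears at about a week, possibly because the protein is slow to build up at the surface.

Blood-brain barrier layers grown from mouse stem cells also need about a week, for unknown reasons, to seal. Tested after two days, when many human models are ready, they seem leaky. In both cases, a timetable made for something quicker turns lateness into apparent failure.

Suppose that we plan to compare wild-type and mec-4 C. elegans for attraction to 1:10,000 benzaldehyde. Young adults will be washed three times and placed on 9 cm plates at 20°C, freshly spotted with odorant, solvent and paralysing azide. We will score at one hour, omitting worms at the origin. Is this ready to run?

This timetable also assumes that everyone is ready together, so a late starter will look incapable. Washed mec-4 worms clump for about 15 minutes, while wild type is already following the fresh odor. That probably understates mutant attraction, although the bias has not been measured. Unlike an oocyte recording, this assay cannot simply be read later, because the odorant evaporates and spreads. Nor does omitting the origin restore the missed exposure.

Plate both strains without odorant or azide, wait 15 minutes, and confirm dispersal. Add odorant and solvent, then azide at both spots 5 minutes later. After more than 2 hours, count only trapped worms and calculate (odor − control)/(odor + control).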